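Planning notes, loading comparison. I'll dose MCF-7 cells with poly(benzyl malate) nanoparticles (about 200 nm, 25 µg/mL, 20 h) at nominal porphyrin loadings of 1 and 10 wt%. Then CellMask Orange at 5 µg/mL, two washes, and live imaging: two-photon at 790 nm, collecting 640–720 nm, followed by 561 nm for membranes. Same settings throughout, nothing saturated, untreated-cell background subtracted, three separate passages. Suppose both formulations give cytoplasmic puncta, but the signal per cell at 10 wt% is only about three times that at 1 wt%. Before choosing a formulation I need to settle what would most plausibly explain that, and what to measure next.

At 10 wt%, the porphyrin concentration inside a particle is roughly 0.1–0.2 M, putting molecules only about 2 nm apart. That is close enough for stacking and energy transfer to non-emitting aggregates. Self-quenching is therefore the leading explanation for tenfold more dye giving threefold more signal. The loadings are also nominal, so poorer incorporation at 10 wt% could contribute.

Could emission from the polymer, present at nearly the same dose in both, be compressing the ratio? It would have to supply almost 80% of the 1 wt% signal to turn ten into three. Poly(benzyl malate) has only isolated benzyl and ester groups, which absorb in the deep UV. Two-photon excitation at 790 nm corresponds to about 395 nm, near the porphyrin Soret band, and collection is in the red. The carrier cannot plausibly compete, so the puncta can be read as porphyrin.

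Next, dissolve washed particles in a good solvent and measure actual loading by absorbance. Compare fluorescence per porphyrin in intact and dissolved particles. Quenching predicts greater recovery on dissolution at 10 wt%, probably with a broadened Soret band and shorter lifetime in the intact particles. Then extract treated cells and quantify porphyrin per cell, which separates delivery from brightness.

The 10 wt% particles may well deliver much more than threefold the porphyrin. For imaging, choose on brightness per cell. For phototherapy, compare light-dependent killing, since aggregation also lowers singlet oxygen yield.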